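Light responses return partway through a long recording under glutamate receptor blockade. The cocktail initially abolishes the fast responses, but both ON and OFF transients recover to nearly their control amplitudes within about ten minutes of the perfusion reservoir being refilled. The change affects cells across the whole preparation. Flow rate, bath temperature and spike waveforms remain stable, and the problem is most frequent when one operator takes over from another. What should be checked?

Check what went into the reservoir first. Most likely it was refilled with plain medium, or with medium that each operator thought the other had dosed. Recovery across the preparation within ten minutes fits washout, and the return of both ON and OFF responses points to the whole cocktail being missing or too dilute.

The next possibility is a preparation error, such as adding the usual aliquots to a larger volume or assuming the wrong stock concentration. Have both operators independently write down what they added, and compare that with the used tubes. Then check whether refilling leaves a valve switched to the control line, or both lines open, which can happen without changing total flow. Degraded stocks are less likely, unless the second operator uses a separate set.

When it next happens, save some solution from the reservoir and bath inlet, then run freshly made, independently checked cocktail through the same reservoir and line. If the block returns in the usual wash-in time, the refill was at fault. If it doesn't, deliver that solution through a separate line. A block then implicates the plumbing, which you can trace with dye after removing the tissue. If neither works, make new stocks and check that they dissolve fully.

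To prevent it, prepare enough cocktail for the entire recording as one batch, with about 20% spare. At 4 mL/min, four hours needs about 1.2 L including that margin. Label the bottle with drugs, concentrations, time and initials, give it and its line matching coloured tape, and keep plain medium elsewhere. At handover, have both people confirm the bottle and valve position. Log every refill and give a test flash 10 to 15 minutes later.

For affected recordings, exclude data from the blockade analysis from the refill until a block is demonstrated again, since drug levels will have fallen before the responses became obvious.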